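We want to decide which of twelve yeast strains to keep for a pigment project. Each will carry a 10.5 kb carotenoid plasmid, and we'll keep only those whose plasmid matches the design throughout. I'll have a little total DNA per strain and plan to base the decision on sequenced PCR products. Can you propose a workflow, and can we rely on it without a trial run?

On a circle, two close primers facing each other can bound two products: the short interval, and one full lap plus that interval. PrimeSTAR GXL makes both on 8–11 kb circles when the span is about 130 bp. That matters for your selection, because the usual outward pair could pass a strain with an error in its gap or beneath a primer.

You can rely on the long product having no gap, on sub-picogram plasmid being enough amid cell DNA, and on an accurate consensus. You can't assume that a variant mismatching a primer will show up in the internal copy of its site. Trimming terminal primer sequence is worth trying, but check those sites independently before approving a strain.

Amplification from your own extracts does need a small trial. Run inward and outward pairs on serial dilutions of one sample. If only the outward pair works, supplement it with a short PCR over its sites and gap. If the inward pair gives a plasmid-sized band, purify and sequence that band for all twelve, and choose from the circular assemblies.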